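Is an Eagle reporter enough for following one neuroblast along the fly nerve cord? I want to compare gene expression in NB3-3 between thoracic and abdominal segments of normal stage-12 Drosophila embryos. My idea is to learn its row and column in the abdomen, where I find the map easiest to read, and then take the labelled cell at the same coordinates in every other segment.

Your coordinates cross from abdomen to thorax, and row three changes at that boundary. Each stage-12 thoracic hemisegment has a fifth Eagle-positive neuroblast, absent from the abdominal set of four, and it occupies the very spot you plan to memorise. Thoracic NB3-3 is the next cell outward. Both express Eagle, so the reporter cannot choose between them, and you would be comparing stem cells that make different progeny.

Add a stain for Msh, also called Drop, and one for Deadpan so that you score only neuroblasts. Ignore the two Eagle-positive cells at the back of the hemisegment, NB6-4 and NB7-3. Of those left, NB3-3 is the one without Msh. In the thorax it has an Msh-positive, Eagle-positive cell on each side: the extra cell medially and NB2-4 laterally.

To see whether a positional rule has misled you, inspect its chosen cell in T3 and A1 of the same embryo. Msh in the T3 cell alone means the two are different cells. Take your expression measurements from the Msh-negative neuroblast in both regions.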